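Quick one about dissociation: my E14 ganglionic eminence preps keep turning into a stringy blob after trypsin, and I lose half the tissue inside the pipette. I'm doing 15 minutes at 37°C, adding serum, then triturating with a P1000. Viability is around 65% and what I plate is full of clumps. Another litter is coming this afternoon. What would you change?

Add DNase I. The stringy blob is almost certainly DNA from damaged cells, which traps tissue and makes you triturate harder, killing still more.

For this afternoon, I would do the following:

- Dissect into ice-cold HBSS, remove the meninges and cut the tissue into small, even pieces.
- Digest in 0.05% trypsin for 8 to 10 minutes at 37°C with about 0.1 mg/ml DNase I. E14 tissue needs little digestion, so if you use 0.25%, that is probably contributing.
- Stop with 10% serum, let the pieces settle and remove the liquid by pipette.
- Add 1 ml of medium with fresh DNase at 0.1 mg/ml. This dose matters most, because DNase needs magnesium and calcium and works poorly in trypsin-EDTA. Don't vortex the stock.
- Pre-wet the tip with serum or BSA so tissue doesn't stick, then triturate slowly 8 to 10 times without bubbles. A fire-polished Pasteur pipette is a good alternative.
- Let the chunks settle for a minute or two, collect the suspended cells and repeat only on what remains.
- Pass through a pre-wetted 40 µm strainer, spin at 200 g for 5 minutes and resuspend gently.

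If strings appear, add more DNase and wait two or three minutes at 37°C before pipetting again. Strings that dissolve confirm DNA, whereas firm pieces without slime need slightly longer digestion. You should be able to reach about 85 to 90% viability.

If you can't borrow DNase in time, shorten the digestion to about 5 minutes, wash the intact pieces twice and lift out any blob rather than forcing it through the tip. At this age, gentle trituration in calcium- and magnesium-free HBSS without enzyme is also workable. If viability stays low despite DNase, switch next time to papain at about 20 U/ml for 15 minutes, again with DNase.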